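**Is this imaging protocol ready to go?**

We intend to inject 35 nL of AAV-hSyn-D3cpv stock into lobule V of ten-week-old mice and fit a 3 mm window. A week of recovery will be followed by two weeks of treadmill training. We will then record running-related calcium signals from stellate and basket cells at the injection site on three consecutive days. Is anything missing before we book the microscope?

**Best answer**

Your schedule treats waiting as free, although the cells are exposed throughout it. Whenever a treatment keeps acting, injury can accumulate until the final measurement describes damaged tissue. For instance, deleting an inhibitory receptor subunit first excites adult hypothalamic neurons and can later kill them, probably through overexcitation. The animals' eventual obesity may then reflect missing neurons.

In your case, expression continues through all that recovery and training. You would probably arrive after the nearby interneurons had degenerated, and conclude that labelling was poor or that few respond to running.

So don't book yet. These cells are bright enough by days 3–4, but stay usable only to roughly day 6. Their axons bleb, and they die 2–4 days later, for reasons still unknown. Intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) extends the window to roughly day 12.

Implant the headplate in an earlier operation and complete treadmill training first. Then inject with mannitol, allow three days of recovery, and image on days 5, 6 and 7. The timings rest on few animals, so pilot your batch with stacks from day 3, and finish two to three days before the first damage.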